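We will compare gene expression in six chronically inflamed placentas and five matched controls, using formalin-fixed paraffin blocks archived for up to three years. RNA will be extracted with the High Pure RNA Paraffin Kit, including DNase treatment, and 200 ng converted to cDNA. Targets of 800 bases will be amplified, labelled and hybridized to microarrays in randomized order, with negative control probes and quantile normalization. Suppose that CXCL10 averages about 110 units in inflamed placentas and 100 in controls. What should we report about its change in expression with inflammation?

The sizes to compare are the length of RNA your assay needs and the length your blocks can supply. Formalin fixation, hot embedding and years of storage typically leave fragments of roughly 100 to 300 bases, with adducts that stop reverse transcriptase sooner still. Extraction cannot rejoin them, yet an 800-base target needs a continuous, copyable template.

As a rough estimate, with one random break every 200 bases, only about 2% of 800-base stretches survive. With one every 100 bases, about 0.03% survive, before counting adducts. You would need a substantial fraction intact, whereas your 200 ng probably behaves like a few nanograms at best, with the amount varying greatly between blocks.

Both groups would then read near array background, however much CXCL10 the tissue contained. For illustration, a background of 99 plus specific signals of 1 and 11 would give exactly your numbers while concealing an elevenfold increase. Quantile normalization cannot recover the missing signal, and it can make failed arrays look reassuringly alike.

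I would report that CXCL10's change could not be determined with this assay. The values of 110 and 100 most likely represent background and support neither a 10% rise nor unchanged expression. Compare them with your negative control probes, see whether housekeeping transcripts were detected, and check the RNA fragment sizes. Then measure CXCL10 by RT-qPCR with amplicons of about 60 to 100 bases and similarly short reference targets, or use a short-probe platform designed for fixed tissue.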